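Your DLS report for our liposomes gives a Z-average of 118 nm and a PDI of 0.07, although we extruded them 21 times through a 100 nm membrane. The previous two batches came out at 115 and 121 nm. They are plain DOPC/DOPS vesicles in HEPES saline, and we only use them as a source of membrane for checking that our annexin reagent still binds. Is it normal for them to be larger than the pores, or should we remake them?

Yes, that is normal, and there is no need to remake them. Extrusion through a 100 nm membrane commonly gives a Z-average of about 110 to 140 nm. Fluid vesicles deform as they squeeze through the pores, and DLS reports an intensity-weighted hydrodynamic diameter that favours the larger particles.

A PDI of 0.07 indicates a narrow distribution, and 115, 118 and 121 nm is very good agreement between batches. More passes would make little difference. For checking annexin binding, the PS content and free calcium matter far more than the exact diameter.

Use them as usual, with about 2.5 mM calcium in the binding buffer and a parallel sample containing excess EDTA or EGTA to confirm that binding is calcium dependent. Keep the stock calcium-free, since calcium can aggregate PS-containing vesicles. Store it at 4 °C without freezing, ideally under argon or nitrogen, and use it within a week or two.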